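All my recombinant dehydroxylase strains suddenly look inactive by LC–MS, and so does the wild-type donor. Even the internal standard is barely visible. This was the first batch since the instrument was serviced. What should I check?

Suspect the LC-MS first, because inactive strains would not make your internal standard disappear. Inject fresh internal standard and product in clean solvent, and compare with a run from before the service.

- If both are weak, infuse tuning mix. Poor signal points to the source or tune, so check spray, probe position, gases and calibration, then call the engineer back.
- If infusion is normal, check the method's polarity, mass windows and divert valve, then look for leaks, swapped tubing or failed sample pickup. Shifted retention or unstable pressure calls for purging the pumps.
- If the standards look normal, spike one into an extract to distinguish ion suppression from a bad stock or extraction error.

Keep your extracts at −80 °C and reinject them once an old positive sample reads normally.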